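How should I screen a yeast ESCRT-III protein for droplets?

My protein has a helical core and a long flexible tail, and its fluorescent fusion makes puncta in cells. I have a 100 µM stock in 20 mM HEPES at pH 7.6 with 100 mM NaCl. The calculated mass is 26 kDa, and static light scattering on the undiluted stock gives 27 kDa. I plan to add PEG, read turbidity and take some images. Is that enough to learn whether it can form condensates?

Adding crowder straight to the stock is the standard screen, and its weakness is that it can miss proteins that purify as stable rings, barrels or filaments. Assembly can tie up their flexible regions, so PEG merely clumps the intact particles. Some ESCRT-III proteins behave this way. They need to be taken apart first, with enough urea kept in the sample to separate the subunits without unfolding their cores.

Your stock measures 27 kDa against a chain mass of 26 kDa, so it already consists of free subunits. Go ahead with your plan. Urea would have nothing to dissociate and would weaken condensation.

1. Dilute the protein to 60 µM in its own buffer. Mix it with an equal volume of 20% (w/v) PEG 8000 in that buffer, giving 30 µM protein, 10% PEG and 100 mM NaCl as a starting point.

2. Prepare protein without PEG and PEG without protein alongside it.

3. Keep the samples at room temperature and read turbidity at 350 nm after five minutes.

4. Image by differential interference contrast at fifteen minutes. Let the images decide the result, because round droplets and ragged aggregates both make a sample cloudy.

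5. Vary the protein from a few micromolar upward, and try salt on both sides of 100 mM. One clear or aggregated sample says little about other conditions.

6. If droplets appear, look for fusion, wetting or recovery after photobleaching, since a round object can also be a gel.

If you see only aggregates across the screen, report that the protein did not form droplets under those conditions. If you see droplets, you have shown that it can condense under crowding. The puncta in your yeast will still need experiments of their own.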